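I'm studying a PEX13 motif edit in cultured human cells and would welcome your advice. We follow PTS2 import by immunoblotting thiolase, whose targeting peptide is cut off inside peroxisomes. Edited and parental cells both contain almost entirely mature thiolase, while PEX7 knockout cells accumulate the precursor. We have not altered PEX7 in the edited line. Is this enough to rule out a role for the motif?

Not yet. The mature band records that cargo arrived, and says little about whether its carrier came back. With enough PEX7 in reserve, thiolase could mature normally despite inefficient reuse.

Set up a graded PEX7 knockdown in both lines. Choose a substantial reduction at which parental cells still process thiolase normally, and confirm that the edited cells retain a similar amount of PEX7. Support for this strategy is narrow and comes from yeast, so find the dose by titration. Mature thiolase made before knockdown will linger, so allow for turnover or follow newly made protein.

Calculate mature divided by mature plus precursor for each line, with and without knockdown, and check a PTS1 cargo in parallel. If the edit reduces processing only after knockdown while PTS1 import holds, the motif is needed when PEX7 is limiting.

That could reflect either entry or recycling. In untreated cells, therefore, measure the share of PEX7 that pellets with organelles. A larger share in the edited line suggests retention, although placing it inside peroxisomes takes protease protection.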